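Dear student,

"No grains, so no metal" is the tempting verdict on a brain section after autometallographic staining. Yet mass spectrometry often finds metal in such tissue, probably in compounds that the stain cannot develop. A negative result covers only the forms that a method can see.

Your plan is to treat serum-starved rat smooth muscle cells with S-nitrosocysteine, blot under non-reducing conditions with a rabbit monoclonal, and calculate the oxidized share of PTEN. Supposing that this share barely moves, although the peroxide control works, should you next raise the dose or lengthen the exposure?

Your faint oxidized band would be the grainless section, with the antibody as the stain. Peroxide vouches only for its own product, so you might escalate a treatment that already works.

Try neither yet. S-nitrosocysteine can oxidize PTEN to a form poorly seen by one widely used monoclonal, probably through masking of its epitope, making the share misleadingly small. You need no mass spectrometer, because this change can be reversed. First requantify the reduced band against total protein, as percent lost from untreated cells. Then divide the lysates among vehicle, 20 mM ascorbate and 20 mM DTT for 30 minutes at 25°C in the dark. If only DTT brings the band back, you have evidence of a disulfide at your present dose.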